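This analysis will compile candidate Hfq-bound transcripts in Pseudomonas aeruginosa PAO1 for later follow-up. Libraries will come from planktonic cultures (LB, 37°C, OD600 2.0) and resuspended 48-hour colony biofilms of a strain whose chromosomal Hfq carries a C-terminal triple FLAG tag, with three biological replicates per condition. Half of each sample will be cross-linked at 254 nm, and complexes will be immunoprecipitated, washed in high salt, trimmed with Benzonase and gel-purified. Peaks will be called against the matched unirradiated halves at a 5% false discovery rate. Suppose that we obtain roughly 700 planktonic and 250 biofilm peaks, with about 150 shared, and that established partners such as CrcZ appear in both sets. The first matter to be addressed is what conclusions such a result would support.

Enrichment over matched unirradiated samples, after stringent washing and gel purification, indicates direct contact with Hfq, and recovery of CrcZ shows that the procedure worked in both conditions. Peak detection also depends on transcript abundance, library depth and cross-linking efficiency, so absence from one list will not establish loss of binding, nor will fewer biofilm peaks establish lower Hfq activity. This does not compromise a candidate list, which rests on the peaks detected. The result would therefore support about 800 distinct candidate binding sites, with roughly 5% of each list expected to be false. Their transcripts will go forward for follow-up, starting with those carrying the 150 shared peaks.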